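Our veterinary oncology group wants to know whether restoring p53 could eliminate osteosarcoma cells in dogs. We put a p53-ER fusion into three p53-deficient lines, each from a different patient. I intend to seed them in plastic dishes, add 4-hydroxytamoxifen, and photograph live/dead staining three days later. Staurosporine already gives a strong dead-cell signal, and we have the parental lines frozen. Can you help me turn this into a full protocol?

The most important change is to measure death in 3D, keeping your dishes as the comparison. Kras-driven mouse lung tumor cells can respond to p53 with arrest alone on plastic, although they also undergo apoptosis in Matrigel and in tumors. Your dishes could similarly hide killing. Staurosporine shows that the stain works, but cannot show that the culture allows p53 to kill.

The evidence is from one mouse model, and other labs report mixed results. Canine cells may die readily on plastic, so check by running every line both ways.

1. Suspend cells in a cold mixture of three parts Matrigel to two parts medium. Start near 5,000 per well in chambered coverslips, adjusting so control colonies stay apart. Set at 37°C, add medium, and seed matching monolayers.
2. Give colonies about 48 hours to form. Add 100 nM 4-hydroxytamoxifen or vehicle and renew it daily. Treat the parental lines in both formats to detect drug toxicity.
3. After 72 hours of treatment, apply calcein AM and ethidium homodimer. Leave gels intact, because extraction may lose dead cells. Count several focal planes and calculate dead / (live + dead).
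4. Fix duplicate gels for an hour in 2% paraformaldehyde, then an hour in 1% glutaraldehyde. Quench autofluorescence and check the background. Permeabilize, block, and stain overnight for cleaved caspase-3, starting at 1:200 with an antibody that recognizes the canine protein.
5. Pulse separate wells with EdU to measure arrest. For flow cytometry, dissolve gels in cell recovery solution for 45 minutes at 4°C, then trypsinize.

Judge each treated culture against vehicle in its own format. Conclude apoptosis when dead fraction and caspase staining both increase, provided death is not limited to large colony centers, where it can arise spontaneously. Arrest may occur too. If only the gels show killing, present both formats, clearly labeled. Should xenografts become available, confirm with TUNEL and Ki67.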